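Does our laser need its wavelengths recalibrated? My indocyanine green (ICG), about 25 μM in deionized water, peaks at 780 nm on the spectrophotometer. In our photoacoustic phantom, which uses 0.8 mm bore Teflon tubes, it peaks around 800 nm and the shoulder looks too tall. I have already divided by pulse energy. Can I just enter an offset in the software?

Leave the axis alone for now. Teflon is PTFE, and ICG in water collects on it and apparently aggregates. That can produce both your redshift and your tall shoulder, so the scanner may be faithfully reporting altered dye. An offset would then spoil every other spectrum you measure.

Make up copper sulfate and nickel sulfate to the dye's peak absorbance (100 mM copper gives about 1 OD per centimeter at 810 nm). Take their cuvette spectra, then image them with ICG and a water blank in matching tubes under similar illumination.

Look at the tubes end-on before plotting anything. Hollow ICG next to solid sulfates points to adsorption, whereas three hollow absorbers point to bandwidth or reconstruction.

Next, take each tube's background-subtracted mean, wall included. At every wavelength, multiply it by copper's absorbance divided by copper's signal. Nickel is your real test, since copper must agree. If nickel lands on its cuvette curve, investigate the dye and tubing.

Aggregation is an inference, and the shift may differ between setups. Flushing with water and rescanning may reveal dye left on your wall.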